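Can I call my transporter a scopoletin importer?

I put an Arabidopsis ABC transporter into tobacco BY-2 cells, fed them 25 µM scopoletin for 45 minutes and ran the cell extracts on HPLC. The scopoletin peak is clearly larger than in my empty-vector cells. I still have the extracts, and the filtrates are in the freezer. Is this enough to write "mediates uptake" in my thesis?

Best answer: Not yet. Tobacco cells quickly turn scopoletin into stored glycosides, which your peak misses. An exporter can drain that large store while raising free scopoletin, and so look like an importer.

Quantify scopoletin plus its glycosides in both extracts and filtrates, using LC-MS with parent and glycoside standards. Total the moles per flask in cells (C) and medium (M), check that C + M recovers a similar share of the dose in both lines, and compare C/(C + M). A lower value than the control, with more outside, supports export. The reverse supports uptake.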